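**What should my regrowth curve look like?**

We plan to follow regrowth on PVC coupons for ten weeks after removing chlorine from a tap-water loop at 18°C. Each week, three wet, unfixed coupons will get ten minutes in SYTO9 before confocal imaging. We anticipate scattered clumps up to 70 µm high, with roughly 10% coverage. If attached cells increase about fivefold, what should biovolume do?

**Best answer**

Your signal depends on a reagent travelling into packed material. Whatever it fails to reach behaves as though the reagent had never been added, and the most sheltered samples are the most misjudged. An effective antibiotic can similarly look useless against bacteria inside catheter pieces implanted under mouse skin, probably because tissue plugs the tubes and keeps it out.

Your sheltered cells are those in the middle of each clump. Their share increases as the clumps grow, so the curve could level off and suggest that regrowth has finished when it hasn't.

Don't count on a fivefold rise, then. Biovolume can stay flat through a four- to tenfold increase in cells, even at your height and coverage. Large clusters can light up only around the edge, probably because the dye gets in poorly, and all three replicates would share that bias.

Check XZ and YZ views every week, since projections can hide dark cores. Also keep half of each coupon, sonicate it for about three minutes in filtered, dechlorinated water, then scrape and rinse it. Run flow cytometry and intracellular ATP on the pooled liquid. If those climb while biovolume stalls and the clumps look hollow, draw your curve from the counts and ATP.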